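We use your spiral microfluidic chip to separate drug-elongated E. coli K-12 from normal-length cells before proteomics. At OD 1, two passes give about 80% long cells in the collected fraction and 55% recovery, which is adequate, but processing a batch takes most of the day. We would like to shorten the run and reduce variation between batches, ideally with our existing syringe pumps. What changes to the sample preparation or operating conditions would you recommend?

I would first try a more concentrated feed, keeping the flow rate unchanged because it determines where cells focus. OD 2 would halve the volume and pumping time. Compare small aliquots at OD 1, 2 and 3 through both passes, and use the highest density that preserves your purity and recovery.

If separation deteriorates, stay at OD 1 and run two chips in parallel, each with its own syringe, provided your pumps can supply the force.

For consistency, standardise the OD at drug addition and the exposure time, then wash into chilled buffer so cells stop elongating while they wait. Remove clumps with a 40 µm strainer, mix at each refill, and collect only once flow has stabilised. Process your proteomics controls identically, since chilling and handling can affect the results.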